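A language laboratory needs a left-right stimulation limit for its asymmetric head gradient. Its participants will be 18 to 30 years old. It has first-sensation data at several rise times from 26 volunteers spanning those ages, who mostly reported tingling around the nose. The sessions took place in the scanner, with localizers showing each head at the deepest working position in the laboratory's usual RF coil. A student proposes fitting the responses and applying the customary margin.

1. What should be checked first?

Check whether position and age match the intended use. Here, images confirm full insertion and the ages match.

2. When would a left-right threshold mislead?

It can be too high when borrowed from bench sessions with older volunteers or heads lying unnoticed toward the feet. Neither applies to these data.

3. How should the student proceed?

The student should go ahead, fitting sensation versus none by logistic regression and setting the limit below the median with the customary margin. No extra correction is needed.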